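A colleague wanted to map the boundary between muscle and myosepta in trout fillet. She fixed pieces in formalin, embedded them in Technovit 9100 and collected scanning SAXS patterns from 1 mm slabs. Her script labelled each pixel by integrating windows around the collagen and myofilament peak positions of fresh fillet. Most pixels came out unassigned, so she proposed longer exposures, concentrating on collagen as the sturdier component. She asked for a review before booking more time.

Reanalyse before rescanning. In Technovit 9100, collagen D-period peaks can vanish, while the myofibril (1,0) and (1,1) peaks survive, broadened, at about 1.4 times native q. Her windows could therefore miss both tissues. Neither sturdiness nor behaviour in ethanol alone predicts what survives embedding.

She should multiply her fresh muscle positions by 1.4, refine them on summed equatorial sectors, and map two Gaussians plus background. Collagen labels are usable only if summed meridional profiles show its peaks. Evidence is thin and bovine, so she should check the shift against her fresh trout.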